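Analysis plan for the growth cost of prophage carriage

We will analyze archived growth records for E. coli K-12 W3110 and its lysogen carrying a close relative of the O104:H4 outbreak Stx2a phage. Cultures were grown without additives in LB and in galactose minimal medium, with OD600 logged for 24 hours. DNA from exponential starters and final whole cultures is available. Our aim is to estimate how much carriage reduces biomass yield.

The phage's kinship with the outbreak phage matters. Limited evidence indicates that such lysogens can grow normally in LB, then crash in early stationary phase to roughly 10-30% of parental final OD, apparently through spontaneous induction. This is not general to Stx2a phages, as uninduced 933W lysogens can release no detectable phage.

Because endpoints confound lysis with poor growth, we will inspect full curves and calculate 1 − final/peak in each medium. We will also calculate phage copy increase by qPCR as 2^(ΔCt starter − ΔCt final), where ΔCt = Ct(phage) − Ct(chromosome). Declines with large increases will support induction, while deficits that do not track copy increases will support metabolic cost.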